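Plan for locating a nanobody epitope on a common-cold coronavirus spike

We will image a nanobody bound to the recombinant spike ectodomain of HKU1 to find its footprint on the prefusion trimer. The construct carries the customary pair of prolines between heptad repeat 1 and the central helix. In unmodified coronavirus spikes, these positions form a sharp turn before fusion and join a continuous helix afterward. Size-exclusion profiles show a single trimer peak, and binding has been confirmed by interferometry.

The two-proline construct will be used as designed. Prolines can trap an intermediate when they interrupt a helix that must be straight both before and after fusion, as happens with H516P in HSV-1 gB. Here they occupy a hinge that is already bent in the native prefusion protein, so their penalty falls on the refolded form. No redesign is needed. We will collect images of the complex, carry out routine 2D and 3D classification, refine locally around the nanobody, and report its contacts together with the construct's substitutions.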